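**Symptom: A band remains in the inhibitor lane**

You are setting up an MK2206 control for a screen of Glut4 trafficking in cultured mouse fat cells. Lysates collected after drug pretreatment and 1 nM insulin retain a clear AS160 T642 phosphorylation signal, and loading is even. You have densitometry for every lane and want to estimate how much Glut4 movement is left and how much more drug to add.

A quick estimate from densitometry could report ongoing translocation where essentially none exists. Even scaling that estimate down is unsafe, because the surface response can be gone while the band is still prominent. Adding drug until the lane clears would discard doses that already work.

1. Serum-starve HA-Glut4-GFP cells for two hours. Apply vehicle or half-log MK2206 dilutions spanning 0.01–10 µM for an hour, then incubate for 30 minutes with and without 1 nM insulin.
2. Label surface HA on unpermeabilized cells and obtain background-corrected HA/GFP ratios. Score about 50 cells per condition on at least three occasions.
3. Divide the insulin-induced increase at each dose by the increase in vehicle. Adopt the lowest dose within your preset limit, for example 5%. About 1 µM should suffice.
4. Confirm that drug-resistant Akt2-W80A, expressed near endogenous levels, restores translocation there. Failed rescue above 1 µM suggests off-target effects or inhibition of the mutant.

Keep the blot only as evidence that the drug engaged Akt. Not every laboratory sees this mismatch, so check both readouts in parallel wells.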